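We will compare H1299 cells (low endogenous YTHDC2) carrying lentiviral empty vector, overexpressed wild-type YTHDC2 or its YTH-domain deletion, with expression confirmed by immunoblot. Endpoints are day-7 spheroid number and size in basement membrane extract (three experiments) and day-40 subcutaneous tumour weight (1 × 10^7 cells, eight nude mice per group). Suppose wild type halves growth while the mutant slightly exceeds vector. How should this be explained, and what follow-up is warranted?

Following the protein from construct to phenotype, your immunoblot establishes that both versions are made, so the next question is what they bind. The deletion retains the helicase and other interaction regions, and could draw partners such as XRN1 away from endogenous YTHDC2. That might explain its slight excess over vector. However, H1299 cells have little endogenous activity to disrupt, and the small excess itself suggests that any such effect is minor. For competition to explain the main result, wild type would have to halve growth by disabling a scarce protein, while a mutant with most of the same binding surfaces did the opposite. That is unlikely.

The mutant could also be lost to misfolding or end up in the wrong compartment, so that its inactivity reflects more than lost RNA recognition. The YTH domain is a discrete module, and comparable soluble expression would make gross failure unlikely. This mainly limits how precisely you can attribute the effect to m6A binding. At the final readouts, spheroid number and size reflect establishment and expansion, while tumour weight also includes stroma and necrosis. Agreement between the two systems argues against an artefact of either, and losing transgene expression over 40 days would tend to shrink the difference.

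I would read this as YTHDC2 suppressing H1299 growth in a way that requires its YTH domain, and treat the mutant as inactive unless its small excess proves reproducible. Follow up with an expression-matched point mutant in the m6A-binding aromatic cage, then combine RNA immunoprecipitation, m6A mapping and RNA stability measurements to find targets regulated only by wild type. Test whether reversing a leading target's change restores growth, and stain the tumours for YTHDC2, Ki-67 and cell death. Knockout and near-physiological rescue in a line with higher YTHDC2 would establish whether the endogenous protein does the same job.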